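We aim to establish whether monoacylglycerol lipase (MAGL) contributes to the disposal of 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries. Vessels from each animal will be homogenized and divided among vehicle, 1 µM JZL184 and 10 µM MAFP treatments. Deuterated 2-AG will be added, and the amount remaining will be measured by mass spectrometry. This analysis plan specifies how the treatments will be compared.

Micromolar concentrations of these inhibitors are a concern when the outcome is relaxation of an intact, phenylephrine-contracted artery. There they may lower tone themselves, which is why tension experiments start at 300 nM JZL184 or 30 nM MAFP. Our tissue is homogenized and our outcome is chemical, so there is no tone to lose. We will use the usual concentrations as planned.

1. Aliquots from each rat will be matched for protein content and solvent concentration, then preincubated with their assigned treatment for 40 minutes.

2. Each will receive 1 µM deuterated 2-AG. A matched portion will be quenched immediately to define the starting amount, and the remainder after 20 minutes. Substrate in buffer alone will reveal losses unrelated to tissue.

3. Labelled 2-AG and 1-AG will be quantified against a distinguishable internal standard and summed. Spontaneous conversion to 1-AG would otherwise be counted as breakdown.

4. The percentage remaining will be calculated as 100 × (sum at 20 minutes)/(sum at time zero). We expect little to remain with vehicle. If most remains, we will check the homogenate's activity before interpreting the inhibitors.

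5. Technical replicates will be averaged so that the rat is the unit of analysis. Each inhibitor will be compared with vehicle from the same animal. We will report paired differences and confidence intervals, adjusting for the two comparisons.

6. Preservation of substrate by both compounds will support a contribution from MAGL. Greater preservation by MAFP could reflect its action on other hydrolases or incomplete inhibition by JZL184, so its entire effect will not be assigned to MAGL.

The conclusions will concern breakdown of 2-AG by arterial tissue.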